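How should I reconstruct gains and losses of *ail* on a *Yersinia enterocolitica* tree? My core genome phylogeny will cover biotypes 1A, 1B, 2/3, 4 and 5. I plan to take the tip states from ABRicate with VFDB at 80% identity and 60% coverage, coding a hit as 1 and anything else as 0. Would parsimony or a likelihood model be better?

Your tip states will matter more than your model. Those settings, with one VFDB version, leave *ail* unreported across entire sets of biotype 2/3, 4 and 5 carriers, although other virulence genes show up normally. Either model would turn such zeros into false losses or a misplaced gain. Don't count on another release or 1B being spared. Most 1A zeros will be right, but its occasional carriers could be missed too, and those tips matter for your question.

Build the column by annotating with Bakta 1.10.1 and pulling out *ail* with a script, which restores missed carriers. Strong, full-length ABRicate hits can stay as 1.

Accept a zero from ABRicate only for lineages where your exact pipeline detects all independently confirmed control carriers and rejects a non-carrier. A *Y. pseudotuberculosis* outgroup won't validate it, since that species' copy gets detected in practice.

Treat the other blanks as unknown until annotated, and document versions, cutoffs and controls. Then fit a likelihood model to the corrected states, with parsimony as a comparison.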